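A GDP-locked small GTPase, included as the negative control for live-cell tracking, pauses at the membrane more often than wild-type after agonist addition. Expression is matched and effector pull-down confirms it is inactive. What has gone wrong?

Probably nothing. Pausing reports binding to any slow partner, including upstream activators. GDP-locked mutants of the Ras S17N type bind nucleotide poorly and hold on to exchange factors (GEFs). When agonist recruits GEFs to the membrane, the mutant can pause on them without ever binding effectors, sometimes more than a constitutively active mutant does.

This may not hold for every GTPase or cell type, so check, in order of convenience:

1. Track the tagged membrane anchor alone. If it also pauses more after agonist, suspect membrane reorganization or trapping in endocytic pits, and use that as your baseline.
2. Knock down the relevant GEF or block its recruitment. The extra pauses should diminish if they reflect GEF binding.
3. Image the GEF in a second color and look for pauses at its clusters.

For your negative control, use the anchor alone, alongside serum-starved or receptor-inhibited wild-type. An effector-binding mutant may still pause on GEFs. Some wild-type pauses may also be GEF encounters, so avoid scoring them all as activity.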